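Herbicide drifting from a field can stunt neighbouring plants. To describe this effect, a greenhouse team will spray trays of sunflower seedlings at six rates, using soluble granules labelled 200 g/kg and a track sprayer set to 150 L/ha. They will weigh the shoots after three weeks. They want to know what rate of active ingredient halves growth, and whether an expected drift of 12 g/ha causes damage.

Follow the active ingredient from container to leaf. A mass m of granules, in grams, with content C in g/kg, holds mC/1000 grams of it. Dissolved in V litres, this gives a concentration S = mC/(1000V). Spraying D litres per hectare then delivers R = S × D grams per hectare.

The balance establishes m, the flask V and the calibration D. None establishes C. Copying it from the label multiplies all six rates by one unknown factor, which replication cannot expose. Content may be out by a quarter or more in either direction, whereas a calibrated sprayer's average deposit tends to stay much closer to target. These sizes are only loosely established, so each term needs its own measurement.

First, determine C. Analyse three representative portions by validated chromatography against a certified standard, even if the container is new. Confirm recovery and agreement, and rerun unexpected values.

Second, solve for the mass: m = 1000RV/(DC). For 12 g/ha, 2 L and 150 L/ha, the label implies 0.80 g. Were the content actually 250 g/kg, the correct mass would be 0.64 g. Using 0.80 g would deliver 15 g/ha and make the herbicide seem more damaging than it is.

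Third, determine S by analysing each stirred solution as loaded, because the equation assumes no settling, breakdown or mixing mistakes.

Fourth, determine D from the immediate weight gain of sprayed discs before, during and after the series. For dilute aqueous sprays, 1 mg/cm² is about 100 L/ha.

Finally, fit shoot mass against measured S × measured D, and check that the delivered rates cover 12 g/ha.

When analysis is delayed, frozen aliquots stored with spiked stability controls allow later correction. Without any analysis, R remains nominal and must be reported that way. The team should then seek a lot-specific certificate and include a higher rate.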